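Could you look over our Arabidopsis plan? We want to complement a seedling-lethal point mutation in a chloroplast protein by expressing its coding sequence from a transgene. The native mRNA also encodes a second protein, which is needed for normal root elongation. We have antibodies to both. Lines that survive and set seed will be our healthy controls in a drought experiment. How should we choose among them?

Choose on the state of the second protein as well as on survival. A mutation in one part of a two-protein transcript can deplete the other product, even when their functions are unrelated. Whether your locus does this is unknown, but a fertile plant with poor roots would distort a drought comparison.

Grow the complemented lines beside wild-type plants of the same background and measure root elongation. Include stunted seedlings, because thinning them out could hide the defect. Blot the root protein in matched tissue from three independent sowings. Divide each signal by its loading control, then by the corresponding wild-type ratio.

If protein and roots are normal, keep the single-gene lines. If either falls short, first try a construct containing both intact coding sequences, and repeat the measurements. Adopt it if it corrects the shortfall. If it does not, examine genetic background, insertion site and transgene expression. Take into the drought experiment a line that matches wild type in both root growth and the second protein's level.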